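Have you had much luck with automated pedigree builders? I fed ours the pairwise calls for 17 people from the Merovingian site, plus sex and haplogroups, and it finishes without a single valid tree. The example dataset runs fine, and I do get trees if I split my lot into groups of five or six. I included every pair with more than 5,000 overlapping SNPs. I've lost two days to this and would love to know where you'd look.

I'd look first at that 5,000 SNP cutoff. It is enough to spot most first-degree pairs, but shaky for second versus third degree, or siblings versus parent and child. Many builders treat every call as a hard constraint, so one wrong call kills every tree. Your small groups probably work because they leave out the conflicting pairs.

Rerun with pairs above about 20,000 SNPs, giving just the degree wherever the type is uncertain. That includes sibling calls resting only on k0 (the fraction of the genome sharing neither copy), since an overestimate can occasionally make even a well-covered parent and child look like siblings. Make sure omitted pairs are treated as unknown, since some programs read them as unrelated. If yours does, drop the weakest individuals instead.

Next, check the haplogroups. H and H1c may be one lineage called at different depths, but a mismatch to the software. A run with haplogroups blanked tests that quickly. After that, check whether the settings allow enough unsampled people, and whether inbreeding or double relationships are forbidden. hapROH will flag closely related parents in your better samples.

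If it still fails, start from your best-covered working group and add one person at a time. When it breaks, relax that person's calls one by one, looking for impossible trios, such as two full siblings of whom only one is a sibling of a third. Failing that, draw the first-degree cores by hand and attach the others using KIN or ancIBD, leaving uncertain links dotted.

Before accepting any tree's generations, check its first-degree pairs with ancIBD and windowed mismatch rates where coverage allows. Parent and child share one copy throughout, while siblings also have long stretches sharing none or both.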